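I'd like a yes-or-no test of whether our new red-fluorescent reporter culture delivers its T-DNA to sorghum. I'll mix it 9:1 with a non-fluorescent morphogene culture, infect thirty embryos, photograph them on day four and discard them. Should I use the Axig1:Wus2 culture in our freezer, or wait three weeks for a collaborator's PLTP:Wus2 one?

With two cultures, one set of cells supplies a growth signal to another, and a modest source may fail to reach its recipients. In sorghum, separately delivered Axig1:Wus2 can leave you with no trait-bearing shoots, probably because neighbouring cells get too little WUS. Anyone wanting plants from such a mixture should use the strong PLTP version.

Your embryos may well be short of WUS too, but they go in the bin on day four. Red spots require only that the T-DNA enters cells and is expressed, which happens whether or not those cells could later regenerate.

Use the freezer culture now. Infect for five minutes, co-cultivate in darkness at 24°C, and read reporter fluorescence as evidence of delivery.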